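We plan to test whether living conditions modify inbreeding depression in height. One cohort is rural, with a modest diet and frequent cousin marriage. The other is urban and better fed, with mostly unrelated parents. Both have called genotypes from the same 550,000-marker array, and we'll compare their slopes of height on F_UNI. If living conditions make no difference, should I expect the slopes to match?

You're comparing slopes between groups in which the same measure may have different reliability. A given amount of noise hardly matters where the true quantity ranges widely, but it badly flattens the relationship where the range is narrow. Equal effects then look unequal.

Cousin marriage gives your rural cohort a wide range of true inbreeding. In the city, much more of F_UNI's variation will be chance homozygosity at common SNPs, which is mostly noise if, as seems likely, the causal recessives are rare. The urban slope could thus be shallower with identical biology, and you might credit good nutrition with protecting against inbreeding.

Make the comparison with F_ROH, which better reflects homozygosity at rare variants. In each cohort, call autosomal runs of homozygosity over 1.5 Mb from unimputed, unpruned genotypes, divide total kilobases by 3,000,000, and adjust for age, sex and ten principal components. This hasn't held in every lab's hands, so test it by calculating var(F_ROH)/var(F_UNI) in each cohort. It should approximate that cohort's F_UNI slope divided by its F_ROH slope, and be lower in the city.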